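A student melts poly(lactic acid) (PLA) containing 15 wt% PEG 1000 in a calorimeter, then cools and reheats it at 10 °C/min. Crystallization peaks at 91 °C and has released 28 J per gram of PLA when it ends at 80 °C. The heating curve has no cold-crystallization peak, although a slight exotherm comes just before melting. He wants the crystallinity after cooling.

**Which form should he assume?**

He should assume α, ideally checking by diffraction. PEG allows α to form below 100 °C, where neat PLA gives α′.

**Doesn't the exotherm prove otherwise?**

No. It can come from minor α′ that grows unnoticed during reheating, so each scan needs its own assignment.

**How much does the choice matter?**

For α, he divides by 45.7 + 0.74T − 0.0011T², or 98 J/g at 80 °C, obtaining 29%. The α′ value, 73 J/g, would give 38%, about a third too high.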